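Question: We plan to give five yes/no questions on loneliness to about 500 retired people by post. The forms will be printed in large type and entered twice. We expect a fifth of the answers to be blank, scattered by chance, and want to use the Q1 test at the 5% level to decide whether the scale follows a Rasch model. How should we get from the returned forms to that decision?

Best answer: Think first about the gaps, because whatever you put in them will be judged as though someone had said it. A probability model predicts a certain share of surprises. Replace unknown outcomes with best guesses and those cells contain none, so the data become more orderly than the model allows.

Suppose a group of your retirees each have a 70% chance of endorsing an item. Filling their blanks with the likeliest answer gives every one a yes. Q1 compares observed and expected counts within score groups, and picks up the excess. Refitting won't absorb it, since you have mixed a step into a smooth curve. You could end up rewriting a perfectly good scale.

So don't fill blanks with the likeliest answer for that person and item. At your rate of missingness, rounding Rasch predictions can make Q1 reject a true model more than half the time, even when the gaps are completely random.

Fit all the observed answers by marginal maximum likelihood, leaving the blanks empty. False rejection should then be nearer one in ten, and you can cross-check fit on the complete forms. If you need a full table, calculate p = 1/(1 + exp(δ − θ)) from item difficulty δ and person level θ, and draw yes with probability p. Do this only for people who answered at least three questions, keep everyone else's observed answers, and report difficulties from the unfilled fit.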